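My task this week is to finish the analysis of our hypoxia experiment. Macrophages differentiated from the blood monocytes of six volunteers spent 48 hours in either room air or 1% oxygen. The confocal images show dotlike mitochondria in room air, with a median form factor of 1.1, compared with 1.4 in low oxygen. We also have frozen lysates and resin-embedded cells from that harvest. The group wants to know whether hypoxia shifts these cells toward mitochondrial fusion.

A baseline of 1.1 leaves fragmentation almost no room to lower the score, since perimeter²/(4π × area) bottoms out at 1. A dot that buds while dividing becomes less round, just as a lengthening dot does. Our increase therefore fits either answer.

The resin blocks matter most, because they give me size independently and at the matching time. I will request transmission electron micrographs and measure maximum Feret diameter, the widest edge-to-edge span, starting with 150 profiles per oxygen level drawn evenly from the volunteers. Given the arbitrary section planes, I will overlay the distributions and also compare each person's means.

If hypoxic profiles are smaller, I will report a result consistent with fragmentation. If they are longer and the high-scoring fluorescent objects are smooth tubules, I will report elongation. Should they shrink, I will also search for mitochondria inside autophagic vacuoles and assay citrate synthase in the lysates for loss of mass, which would make mitophagy more plausible. Budding itself would remain an inference unless we filmed living cells.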